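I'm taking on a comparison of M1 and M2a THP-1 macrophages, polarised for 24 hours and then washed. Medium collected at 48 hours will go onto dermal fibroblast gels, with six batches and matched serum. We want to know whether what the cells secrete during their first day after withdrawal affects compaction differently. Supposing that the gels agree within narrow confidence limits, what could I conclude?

A delayed sample of a stimulated response makes me cautious, because an initial difference may have disappeared. Natural killer cells in low oxygen, for instance, can show reduced granule release at three days and look normal at seven. In my system, washing discards the early M1 cytokine burst and can make the subsets indistinguishable. Anyone asking about secretion during polarisation would need to measure and rebuild that first medium.

But the loss misleads only if the claim covers the discarded hours. Ours concerns the day after withdrawal, exactly the period I'm collecting. However large the earlier burst, it lies outside that question.

I could conclude that secretions from that day have similar effects on compaction, within our confidence limits and assay conditions. I'll wash as usual and use the 24–48 hour medium.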